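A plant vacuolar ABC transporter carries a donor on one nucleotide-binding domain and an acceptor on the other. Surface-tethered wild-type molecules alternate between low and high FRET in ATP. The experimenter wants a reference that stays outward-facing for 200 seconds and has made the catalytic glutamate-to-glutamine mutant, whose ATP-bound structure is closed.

Wild type exits closure through two consecutive steps, giving τ ≈ 1/k_hydrolysis + 1/k_reopening. The mutant exits backward, giving τ = 1/k_reverse. With fast hydrolysis and similar opening rates, these lifetimes match.

Structures reflect occupancy, τ/(τ + τ_open), which rapid reclosure keeps high. Uninterrupted survival instead follows exp(−t/τ), so retaining half for 200 seconds requires τ ≥ 200/ln 2, about 290 seconds.

Therefore, measure occupancy and dwells for both the mutant and vanadate-treated wild type, which can also fail. Correct using 1/τ = 1/τ_observed − k_bleach. Accept whichever reaches that threshold and clearly outlasts untrapped wild type.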